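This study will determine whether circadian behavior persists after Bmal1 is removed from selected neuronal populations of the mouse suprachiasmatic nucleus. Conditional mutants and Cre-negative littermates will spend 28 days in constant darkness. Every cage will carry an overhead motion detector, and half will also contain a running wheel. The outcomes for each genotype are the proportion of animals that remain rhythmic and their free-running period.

The customary analysis would apply one periodogram to each complete wheel record, treating running as the most sensitive readout. That could misclassify these animals. Vasopressin-neuron knockouts commonly preserve weak home-cage rhythms while losing wheel rhythms after 10–20 days, and their initial cycles can make an entire record significant.

We will instead score days 1–9 and 20–28 independently by chi-square periodogram, using one prespecified threshold. The primary outcome will be the late rhythmic fraction, with an exact 95% interval, for each assay. Genotypes will be contrasted only within an assay and window, and periods will be reported only for rhythmic records. Actograms will establish when rhythms disappear. Valid scoring requires detectable control rhythms in nine-day windows and adequate running by mutants.

Loss restricted to running will suggest an output defect. Loss of both readouts solely in wheel cages will suggest a housing effect, and loss regardless of housing will suggest an effect of extended darkness. None proves that the central clock has stopped.

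Because findings are inconsistent across laboratories, the analyst should verify the expected divergence against our wheel-free cages.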